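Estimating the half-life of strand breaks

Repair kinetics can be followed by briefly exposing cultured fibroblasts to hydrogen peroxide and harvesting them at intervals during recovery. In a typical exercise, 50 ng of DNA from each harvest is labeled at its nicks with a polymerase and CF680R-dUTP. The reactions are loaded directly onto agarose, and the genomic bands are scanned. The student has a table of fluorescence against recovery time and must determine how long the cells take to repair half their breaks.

Before fitting a curve, repeat the labeling and pass each stopped reaction through a P30 gel-filtration spin column ahead of electrophoresis. Fluorescent contaminants in CF680R-dUTP migrate alongside genomic DNA, however cleanly the free nucleotide separates. They add a floor that resembles unrepaired damage and delays the time at which total fluorescence halves. The column retains these contaminants while DNA passes through. Confirm that purified controls lacking DNA or polymerase are nearly blank, and normalize to the DNA recovered. Then fit the decay of the signal in excess of that from untreated cells.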